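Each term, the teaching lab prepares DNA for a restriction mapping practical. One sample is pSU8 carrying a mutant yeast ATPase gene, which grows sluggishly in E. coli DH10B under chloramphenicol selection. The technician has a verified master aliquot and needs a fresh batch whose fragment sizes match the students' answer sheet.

1. Transform and grow at about 10 µg/ml chloramphenicol, checking that untransformed cells are suppressed. With burdensome inserts, the usual 25 to 40 µg/ml can select for host IS10 inserted just upstream of cat.
2. Avoid serial subculture, which favours that form.
3. Size both fragments using enzymes that do not cut IS10, because insertion adds 1.3 kb to the backbone and spares the insert. Check every batch, as low-dose protection is incomplete and the evidence is slim.
4. If the backbone has grown, sequence upstream of cat to confirm, and restart from the master aliquot.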